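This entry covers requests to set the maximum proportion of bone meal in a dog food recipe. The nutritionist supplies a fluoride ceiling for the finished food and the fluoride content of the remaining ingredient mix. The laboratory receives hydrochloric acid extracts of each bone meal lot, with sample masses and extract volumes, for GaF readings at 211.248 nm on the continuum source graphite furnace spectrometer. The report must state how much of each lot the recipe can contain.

An underestimate of fluoride allows too much bone meal into the food. Step 3 matters most, because bone supplies both calcium and phosphate.

1. Prepare a zirconium-coated platform to support GaF formation. Pretreat palladium–zirconium modifier (5 µg palladium) and 30 µg gallium at 1100 °C. Cool, then inject 6 µL of sample, another 30 µg gallium and 20 µg sodium acetate.

2. Pyrolyze near 500 °C, because much fluorine escapes above 700 °C.

3. Scan vaporization from 1000 to 1600 °C using standards and extracts, and work just past the signal maximum, normally at 1300 °C. Do not go hotter to decompose bone salts. Calcium that is harmless at 1300 °C can cut recovery by about a fifth at 1600 °C, probably through CaF, while phosphate's positive bias increases. Aqueous standards correct neither. These figures have limited support, so confirm recovery with and without both interferents at your concentrations.

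4. Examine the spectra. A gallium line near 211.20 nm confirms excess reagent, while dense structure suggests phosphate. Any phosphate reference used for least-squares correction must be free of fluorine, or it will subtract real signal.

5. Dilute toward 0.1 mg/L fluoride, which also reduces acid suppression. The gallium blank, which can be near 0.03 mg/L, limits dilution. Repeat blanks to catch carryover.

6. Unless dilution is many thousandfold, correct sensitivity by adding 0.1 mg/L at equal dilution, staying below roughly 0.4 mg/L. Using integrated absorbances, calculate c = c_added × (A_sample − A_blank)/(A_spiked − A_sample). Overlap survives this correction, so dilute further if phosphate structure persists.

7. Cross-check with a fluoride electrode after identical extraction. Agreement is expected only if the extracted fluorine is fluoride.

8. Multiply c by the dilution factor and extract volume in liters, then divide by sample mass in kilograms to obtain the lot's content, B. With ceiling L and remaining mix content R, all in mg/kg on the same moisture basis, the maximum bone meal fraction is (L − R)/(B − R), provided R < L < B. Leave a margin, since parallel readings can differ by 10%.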